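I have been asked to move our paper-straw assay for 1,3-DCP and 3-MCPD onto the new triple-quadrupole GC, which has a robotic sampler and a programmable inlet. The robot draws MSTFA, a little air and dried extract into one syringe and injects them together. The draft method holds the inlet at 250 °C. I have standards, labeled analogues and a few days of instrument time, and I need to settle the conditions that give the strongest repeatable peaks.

Each peak comes from alcohol that reacts during injection and then reaches the column. MSTFA boils near 130 °C, so at 250 °C it probably leaves the liner before finishing the job. A better detector cannot change that.

I will start at 100 °C with 60 seconds splitless, then scan either side with four replicates each, since too cold an inlet hurts reaction and transfer. For a reference, I will heat equal volumes of standard and MSTFA at 70 °C for 60 minutes under an unpierced septum. Apparent yield is my co-injection area divided by the reference area, at equal injected amounts. Ratios to labeled analogues would hide the losses.

Even the best constant temperature may give under half. I will therefore try starting at 60 °C and ramping at 2 °C/s to 250 °C, with 120 seconds splitless, which may convert and transfer half or more. The weaker analyte's yield and precision will decide.

Laboratories disagree about the benefit, so I will keep 250 °C in the comparison. Samples will get labeled analogues before extraction, and calibrants will get the same injection.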